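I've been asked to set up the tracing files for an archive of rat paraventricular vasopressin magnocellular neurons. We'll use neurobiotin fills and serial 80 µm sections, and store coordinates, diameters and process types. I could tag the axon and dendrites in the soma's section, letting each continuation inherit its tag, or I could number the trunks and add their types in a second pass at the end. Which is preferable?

The first option makes a lasting decision from a small fragment. When different things look alike at their beginnings, expectation supplies the names, and inherited names are seldom questioned. I'd expect one axon, tag the likeliest trunk and treat the rest as dendrites.

But this cell type can have as many as four axon-like processes, and one may set off among the dendrites or spring from a dendritic trunk in the next section. It would carry the wrong tag all the way to its target. Anyone using our archive would get an oversized dendritic tree and too few outputs.

So I'll number first, and classify only when each whole course is drawn, allowing a branch to differ in type from its parent. That means checking the soma and proximal dendrites at 100× across adjacent sections, and searching past myelinated tracts wherever label drops out. Bridged gaps will be flagged as inferred. The files need distinct tags for main axons, their collaterals, independent axon-like processes and unclassified short beaded ones, since beads alone won't establish an axon. I'll report origins and branch points by class, as lower bounds.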